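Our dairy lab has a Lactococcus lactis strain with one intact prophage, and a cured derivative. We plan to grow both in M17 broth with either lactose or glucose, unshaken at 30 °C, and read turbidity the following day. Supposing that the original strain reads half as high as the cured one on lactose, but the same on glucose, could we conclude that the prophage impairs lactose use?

Your strains differ by something that can dissolve a cell from within, and you will see them only after growth is over. Whether such an element stays dormant can depend on both food and growth phase, so even a deficit confined to one medium may reflect death. If your prophage becomes active as the lactose cultures stop growing, you could go hunting for a sugar utilisation defect in cells that use the sugar perfectly well.

E. coli K-12 carrying the O104:H4 outbreak Stx2a phage can match its parent's growth in plain LB and then slump to roughly 10-30% of the parent's final OD, probably by induction without an inducer. Even other Stx2a phages need not do this, so for Lactococcus it is only grounds for checking.

Take full 24-hour curves on both sugars. For each, measure a phage gene against a chromosomal gene by qPCR in the exponential starter and final whole culture. Lactococci can also autolyse, so compare any decline with the cured strain's. An extra fall with a large copy increase would favour induction, whereas a low, stable plateau with an unchanged ratio would support impaired lactose use.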